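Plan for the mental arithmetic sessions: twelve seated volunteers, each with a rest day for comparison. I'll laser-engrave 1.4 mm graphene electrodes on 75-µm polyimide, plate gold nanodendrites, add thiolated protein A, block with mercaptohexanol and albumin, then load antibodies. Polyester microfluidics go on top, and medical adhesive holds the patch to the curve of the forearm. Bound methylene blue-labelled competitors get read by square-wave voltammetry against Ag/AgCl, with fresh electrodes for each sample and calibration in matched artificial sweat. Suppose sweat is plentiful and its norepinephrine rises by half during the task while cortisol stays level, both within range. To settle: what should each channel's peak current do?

Competitive electrochemical immunoassays were developed on rigid electrodes in buffer, so they rely on a fixed electrode area, stable leads and a predictable solution. Your patch bends, and cracked graphene or gold could lower the current just as extra hormone would. However, 75-µm polyimide on a forearm of roughly 3 to 4 cm radius sees only about 0.1% surface strain, perhaps a few times that once laminated. That should barely change the resistance, and the curvature is nearly constant in seated volunteers. Damage large enough to mimic a response is unlikely, especially damage that repeatedly picks out fresh norepinephrine electrodes during the task.

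Sweat also varies more than buffer, and methylene blue's reduction involves protons. A change in pH mainly moves the peak potential, though it can affect height and binding too. Your matched calibration covers most of this, provided you measure the baseline-subtracted peak wherever it falls. A large remaining matrix effect would tend to show in both channels, since they share the label.

You should therefore see the norepinephrine peak current fall while the cortisol peak stays level, within electrode-to-electrode scatter. More norepinephrine occupies more antibody sites, leaving less labelled competitor bound and less methylene blue to read. The fall won't be proportional to the 50% rise, because the response is roughly linear in log concentration. Expect a modest drop, about 0.18 times your calibration slope per decade, relative to the pre-task samples, with no corresponding drop on the rest day.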